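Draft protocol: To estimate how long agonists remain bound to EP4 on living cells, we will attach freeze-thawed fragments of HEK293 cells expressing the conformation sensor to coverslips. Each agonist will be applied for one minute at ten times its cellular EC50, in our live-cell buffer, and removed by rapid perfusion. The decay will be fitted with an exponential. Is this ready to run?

Comments: The draft lets broken cells stand in for whole ones, both in choosing the dose and in interpreting the decay. A molecule studied outside its normal setting may bind differently, in which case even an excellent fit describes only the substitute.

EP4, like several other prostanoid receptors, can lose affinity on disruption despite unchanged buffer, and agonist can wash out about four times faster. You could get a weak starting signal and substantially underestimate residence time on cells. There is no known cause, and agreement between laboratories is incomplete, so add these checks before running the panel.

1. Allow for a fragment EC50 10 to 30 times higher. Titrate one agonist over eight half-log points, from 0.3 to 1,000 times its cellular EC50.
2. Do the same on intact cells, and confirm that both responses saturate.
3. Load each preparation at ten times its own EC50, and compare washout rates under identical perfusion.
4. If the rates differ, run the panel on intact cells, and report any fragment rates as applying to fragments only.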